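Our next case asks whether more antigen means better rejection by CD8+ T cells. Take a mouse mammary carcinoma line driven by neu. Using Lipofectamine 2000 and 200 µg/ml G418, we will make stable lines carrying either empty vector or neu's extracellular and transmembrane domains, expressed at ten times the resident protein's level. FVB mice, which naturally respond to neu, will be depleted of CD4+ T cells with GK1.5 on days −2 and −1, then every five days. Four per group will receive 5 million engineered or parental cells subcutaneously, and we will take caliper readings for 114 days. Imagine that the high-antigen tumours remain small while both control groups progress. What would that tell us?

Calipers measure net growth, so I ask whether these tumours could stay small with no CD8+ response at all.

Transfection and G418 selection could slow cells, but a progressing empty-vector line argues against that, particularly if the lines are pools. It doesn't control for what the inserted protein does, though. This carcinoma depends on neu signalling, which requires paired kinase domains. The construct retains the extracellular and transmembrane regions that mediate pairing but has no kinase, making it a likely dominant negative. At tenfold excess, random pairing would leave only about one resident molecule in eleven with a full-length partner. That is a rough estimate, but it is easily enough to impair growth, and expansion in serum-rich culture wouldn't exclude a defect in mice. CD4 depletion does nothing to separate these explanations.

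So the result would show that the construct suppresses tumour growth, without establishing better CD8+ rejection. I would compare the lines with CD8 cells also depleted, or in immunodeficient mice, and measure phosphorylated neu and AKT. If growth returns to control levels, the immune interpretation is supported; if the tumours stay small, lost signalling is the likely cause. Expressing the neu epitope in a carrier that cannot dimerise with the receptor would test antigen dose more cleanly.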